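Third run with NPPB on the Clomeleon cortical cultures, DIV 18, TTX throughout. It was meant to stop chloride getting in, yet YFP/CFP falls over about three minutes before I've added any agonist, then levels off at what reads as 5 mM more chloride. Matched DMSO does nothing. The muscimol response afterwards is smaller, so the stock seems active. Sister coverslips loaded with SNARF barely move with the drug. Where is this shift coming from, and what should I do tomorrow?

With SNARF nearly flat, my best bet is real chloride entry. NPPB can depolarize neurons, even in TTX, which may drive chloride in through unblocked routes.

Acidification remains possible, because NPPB is a protonophore. Around 0.1 pH unit can read as several millimolar chloride on Clomeleon while barely moving SNARF. NPPB can also impair KCC2 extrusion, including by depleting ATP. It is yellow and could distort the ratio optically, although that should roughly track bath exchange. The smaller muscimol response fits reduced driving force or direct receptor inhibition, so it doesn't confirm your intended block.

Tomorrow, lower external chloride to about 8 mM with gluconate, let the ratio settle, then add NPPB. A real chloride rise should disappear, whereas pH and optical effects should persist. Then apply NPPB in normal saline under current clamp, ideally with gramicidin, since influx requires a voltage positive to chloride reversal. If holding the cell at rest prevents the shift, depolarization is responsible. Otherwise, test whether 10 µM VU0463271 occludes it, implicating KCC2.

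If it persists in gluconate, apply 2, 5 and 10 mM sodium propionate to both Clomeleon and SNARF coverslips. If a dose matching the NPPB shift moves SNARF just as little, pH is sufficient to explain it. Calibrate both with high potassium and nigericin so you can correct for it. Check a cell-free area and both raw channels too: YFP quenching should leave CFP steady or brighter, while absorption dims both.

If you keep NPPB, use the lowest effective dose, measure from the plateau after five minutes and report the shift separately. If you only need to block GABA-A entry, use 100 µM picrotoxin.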